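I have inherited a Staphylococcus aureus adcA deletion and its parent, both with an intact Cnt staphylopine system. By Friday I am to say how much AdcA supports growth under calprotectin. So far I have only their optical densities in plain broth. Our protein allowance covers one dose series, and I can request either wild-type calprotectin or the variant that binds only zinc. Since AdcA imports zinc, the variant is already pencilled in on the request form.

I should change that to wild type. The variant leaves manganese and iron free, which appears to hinder zinc uptake through staphylopine and push cells onto AdcA. I could end up reporting a defect that native calprotectin never produces.

At each dose I will calculate R, the blank-corrected density with protein divided by that without, and report 1 − R(mutant)/R(parent). The variant asks whether AdcA matters when other metals remain available. Evidence for interference is thin, so if more protein arrives, I can titrate each metal separately at fixed zinc and protein.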